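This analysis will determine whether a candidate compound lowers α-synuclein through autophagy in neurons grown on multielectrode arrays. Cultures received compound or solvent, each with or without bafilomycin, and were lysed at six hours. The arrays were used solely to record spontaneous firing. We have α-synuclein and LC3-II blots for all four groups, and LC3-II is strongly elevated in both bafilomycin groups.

These data arise because bafilomycin halts lysosomal degradation, allowing LC3-II and autophagic cargo to accumulate. When electrodes stimulate drug-treated cells, that LC3-II buildup can largely disappear, and the inhibitor needs validating under stimulation. Our arrays only recorded, so the standard comparison applies.

We will normalize α-synuclein to the loading control and estimate the compound's effect with and without bafilomycin, using independent cultures as replicates. A clearly smaller loss with bafilomycin will support lysosomal clearance, consistent with autophagy. An undiminished loss, estimated with adequate precision, will argue against it.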